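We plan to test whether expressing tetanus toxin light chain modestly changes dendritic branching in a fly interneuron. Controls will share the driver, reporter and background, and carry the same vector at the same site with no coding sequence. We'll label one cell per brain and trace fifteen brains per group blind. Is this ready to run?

Overlap between the left and right cells would be the common objection, but you label only one. Seeking a small effect against a single engineered control does resemble designs in which the control acts too and masks the answer. Decayed nitric oxide donor, for instance, can suppress receptor responses, probably through its breakdown products.

That problem requires the control to supply something active. The usual inactivated toxin, IMPTNT-V, supplies a protein that can slightly alter branching and may still work weakly. Your control encodes no light chain at all, so it has no leftover toxin activity to subtract.

Go ahead with your two groups. Rear them together, count dendritic branch points, and report the difference with its confidence interval as the total effect of expressing the toxin.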